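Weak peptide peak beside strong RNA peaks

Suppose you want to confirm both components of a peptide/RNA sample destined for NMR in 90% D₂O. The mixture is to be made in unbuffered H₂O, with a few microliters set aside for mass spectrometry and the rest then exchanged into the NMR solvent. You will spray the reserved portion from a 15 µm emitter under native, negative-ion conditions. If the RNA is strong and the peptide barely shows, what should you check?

What a negative-mode nanoelectrospray spectrum shows depends on the solvent actually in the emitter. From unbuffered solution and wide openings, D₂O suppresses many peptides while RNA remains detectable, and at 90% a mixture can pass for RNA alone. This aliquot, however, is taken before any heavy water goes in. D₂O suppression cannot explain its weak peak, and a comparison of light and heavy water would not help to diagnose it.

Work through the ordinary checks.

1. Recalculate the peptide's expected m/z values and confirm that the scan range and transmission settings cover them.
2. Verify the stock concentration and dilution, and look for precipitate or loss to the tube walls.
3. Make sure the spray is steady, and replace a clogged or damaged emitter.
4. Look for peptide bound to the RNA at higher mass, and desalt if adducts are heavy.
5. Spray the peptide alone at a known concentration to see how well it responds.

Correct whichever fault turns up, then rerun the reserved aliquot by your normal method.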